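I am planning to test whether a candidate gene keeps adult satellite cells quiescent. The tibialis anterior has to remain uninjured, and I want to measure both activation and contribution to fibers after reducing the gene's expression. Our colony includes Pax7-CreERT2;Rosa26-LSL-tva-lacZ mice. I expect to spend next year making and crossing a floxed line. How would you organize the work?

You may get an answer without that year of breeding. After tamoxifen, your satellite cells express TVA, the receptor for RCAS. People pass over this vector because it prefers cycling cells, yet given intravenously it marks enough satellite cells in your intact muscle to assess a knockdown. Not every lab gets the same outcome, so establish it in your colony first.

Take a few TVA-positive animals and a few lacking TVA. Three days after tamoxifen, begin three daily tail-vein injections of concentrated, titered RCASBP(A) expressing mCherry and a scrambled hairpin. Keep the mice on EdU from the first injection until several days past the last. Harvest three weeks after dosing ends and count red Pax7+ cells.

Pay closest attention to the EdU. We don't know that the cells are quiescent when the virus enters. It could be picking out occasional dividing cells, and then an apparent failure to stay quiescent could be a failure to become quiescent again.

When the method is working, more than 95% of red single cells are Pax7+, fewer than 5% are MyoD+, and a small percentage of fibers are red. Don't read that 95% as the proportion of satellite cells infected.

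For the main experiment, keep that schedule and match titers across three groups: your hairpin, scrambled, and pooled tristetraprolin hairpins. Confirm that your target falls. Calculate MyoD+ red cells divided by all red single cells, and red fibers divided by red single cells. Tristetraprolin knockdown raises the first over threefold and also increases the second. Interpret them together, because disappearing single cells inflate the fiber ratio.

Since you care about fusion, add a harvest around day three once the pilot succeeds. Only informal observations say fibers are unlabeled that early, and dark fibers count against direct infection only when satellite cells already fluoresce.

Go ahead if pilot labeling is countable, needs TVA and falls mostly in cells without EdU. Otherwise, return to your floxed line.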